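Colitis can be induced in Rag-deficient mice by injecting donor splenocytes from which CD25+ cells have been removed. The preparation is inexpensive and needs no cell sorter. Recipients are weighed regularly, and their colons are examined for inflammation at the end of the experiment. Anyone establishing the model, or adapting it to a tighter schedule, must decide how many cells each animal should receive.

Set the dose by the absolute number of conventional CD4 cells, aiming for about 3 million. In C57BL/6 Rag2-deficient hosts, this means roughly 20 million depleted splenocytes, which generally cause severe disease within four to five weeks. Twice as many can prevent disease altogether.

The starting ratio of effector to regulatory T cells (Tregs) cannot predict this, because Tregs are replenished after transfer, partly from conventional cells. Protection emerges when three things coincide: about 6 million conventional CD4 cells, B cells to support the accumulation of converted Tregs, and CD25−Foxp3+ cells left behind by depletion. Ten million B cells and a residual population of about 1% of CD4 cells are adequate. An ordinary inoculum may already supply both, so simply scaling it up can complete the set. Purified CD4 transfers lack B cells and still cause colitis at 6–10 million.

1. Stain the depleted suspension for CD4, CD25, Foxp3 and a B cell marker. Multiply each fraction by the viable dose and compare with the amounts above.
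2. Calculate the total to inject as 3 million divided by the CD4+CD25− fraction.
3. Where more T cells are required, remove B cells or purify CD4 cells. Excluding Foxp3+ cells by reporter sorting also abolishes protection, but animals may die before four weeks.
4. Run every new dose alongside the established one, with histology fixed near day 28.
5. Determine the Foxp3+ share of blood CD4 cells on days 14 and 28. As loose guides for the later sample, expect 3–4% with disease and more than twice that with protection.
6. Accept protection only on histological evidence. Weight gain and plentiful total Tregs can accompany severe colitis when converted Tregs are scarce. Congenic markers allow conversion to be followed.

The local pilot matters because the supporting evidence is narrow. Intermediate doses are uncharted, and the threshold may vary with microbiota and depletion efficiency.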